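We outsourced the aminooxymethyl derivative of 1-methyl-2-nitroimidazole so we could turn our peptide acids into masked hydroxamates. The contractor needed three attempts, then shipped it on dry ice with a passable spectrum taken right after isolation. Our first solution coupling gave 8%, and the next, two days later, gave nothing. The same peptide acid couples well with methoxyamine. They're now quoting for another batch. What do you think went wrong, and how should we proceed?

The aminooxy reagent most likely decomposed. This particular hydroxylamine is unstable, which fits the difficult preparation and the fall from 8% to nothing, while the methoxyamine result largely clears your acid and coupling conditions. I'd decline another batch. How fast it decomposes is uncertain, so don't count on dry ice or fresh release from the phthalimide to rescue it.

Avoid this reagent by making the hydroxamic acid and alkylating it:

1. Couple your peptide acid with O-THP-hydroxylamine under your methoxyamine conditions, then deprotect with mild acid. If your other groups won't tolerate that, treat the methyl ester with hydroxylamine, checking for epimerisation.
2. Ask the contractor for the corresponding chloromethyl nitroimidazole, or the alcohol to convert yourself. Handle the chloride as a potent alkylator.
3. Pilot on 10 to 20 mg, since yield and selectivity on a peptide are uncertain. Deprotonate with 1.0 to 1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, add 1.0 to 1.1 of chloride, and stir at room temperature for up to 18 hours. Keep the N-terminus and nucleophilic side chains protected and exclude light. Sodium hydride in DMF can run away, so keep batches small and never heat them. If the peptide epimerises, try about 1.2 equivalents of potassium carbonate instead.
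4. Follow by LC-MS for a gain of 139, stop if dialkylation appears and use less base and chloride next time. Confirm O-alkylation by 2D NMR.

To confirm the diagnosis, run a proton NMR with an internal standard and an LC-MS on the remaining reagent, and compare with the contractor's data:

1. Loss of the methylene signal with several new species indicates decomposition.
2. Masses 40 or 26 higher indicate acetone or acetaldehyde oximes, from solvents or acetone-rinsed glassware.
3. Intact material suggests an incorrect salt form or content. Correct the charge and base, then test it on a simple acid alongside methoxyamine.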